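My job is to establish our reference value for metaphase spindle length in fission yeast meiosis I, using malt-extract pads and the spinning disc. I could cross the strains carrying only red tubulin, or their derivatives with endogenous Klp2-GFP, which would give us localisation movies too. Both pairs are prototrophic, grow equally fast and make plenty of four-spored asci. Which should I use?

Two datasets for one effort is tempting. But I would be letting a modified protein represent the native one, in a measurement that the protein helps to determine. Extra bulk or charge can disturb a molecule's contacts, and getting away with it in one setting says little about another. I remember that a FLAG-tagged peptide can be closed into a ring by one enzyme yet left open by a second, possibly because of the tag's charge.

Here the forgiving setting would be vegetative growth, and the untested one meiosis I. Don't the asci cover that? No, because abnormal spindles often finish dividing anyway. I couldn't deduce the direction of the error, but Klp2-GFP is known to lengthen the meiotic metaphase spindle. Our reference would be too high, and normal spindles would later look short.

I should expect a tagged motor to be partly defective in meiosis I despite clean routine controls, so the reference comes from the tubulin-only pair. For localisation, I'll film both pairs in rich-medium mitosis, mitosis on the mating pad and meiosis I, every minute for three to four hours. With about twenty cells each, I'll compare assembly, metaphase and anaphase separately, and quantify Klp2 only where the strains agree.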